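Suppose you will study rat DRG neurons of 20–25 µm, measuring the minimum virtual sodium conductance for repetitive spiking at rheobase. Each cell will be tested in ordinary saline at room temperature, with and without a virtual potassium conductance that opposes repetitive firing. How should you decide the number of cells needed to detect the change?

Model answer: These subjects start near the bottom of the scale, which hides changes when a treatment drives them towards an endpoint close by. That is why inflammatory mediators lower this threshold much less in small neurons than in those above 30 µm.

However, the problem requires a downward push. A conductance that opposes repetitive firing raises the sodium conductance required, so a low baseline takes nothing from the signal.

Keep the small neurons and use an ordinary paired design. Measure each condition at its own rheobase, estimate the standard deviation of the within-cell differences in a pilot, and calculate the number needed for 80% power to detect the smallest rise of interest.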